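A bacterial genomicist would naturally assume that a sequence seen fewer than five times is an error. From my reading, that fails at modest depth, where plenty of real sequences are that rare. Filtering them out makes distinct isolates look nearly identical.

Something similar threatens proton current recordings from the small, immune-suppressing monocytic cells found in mouse tumours. Leak distorts their tiny signals, so ordinary acceptance criteria would probably reject many real currents. Both rules were fitted to easier cases.

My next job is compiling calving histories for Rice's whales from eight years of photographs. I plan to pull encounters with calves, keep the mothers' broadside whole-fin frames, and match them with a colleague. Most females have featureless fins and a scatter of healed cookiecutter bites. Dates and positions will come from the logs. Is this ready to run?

I too am filtering with a rule fitted to other cases, which puts the losses on whatever it wasn't designed for. My broadside cutoff comes from fin matching, and scar photographs are my rare sequences and small currents. If I miss a returning mother, her calves get assigned to two females, and breeding looks less frequent than it is.

So I need to change the selection. Oblique views can show sunken bites better, probably because of shading, though nobody has established the best angle. I'll keep anything readable at any angle or distance, grade it on focus and contrast, and score angle and fin visibility separately. A flawless oblique frame scores 12, or poor, on the fin scale, so I won't discard scar photographs on that grade.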